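Anything that advances slowly will be scored as a failure if we stop at a time chosen for something quicker.

When sugar-binding proteins are selected on phage, each round may enrich them only modestly, possibly because they bind weakly and their phages multiply slowly. After the customary three or four rounds, rare binders are present but too scarce to pick.

Repair-deficient Toxoplasma parasites offer a second example. Under atovaquone, survivors grow too slowly to make visible holes in a cell layer within the standard week, so they are counted as dead. In both assays, the stopping rule conceals a real ability.

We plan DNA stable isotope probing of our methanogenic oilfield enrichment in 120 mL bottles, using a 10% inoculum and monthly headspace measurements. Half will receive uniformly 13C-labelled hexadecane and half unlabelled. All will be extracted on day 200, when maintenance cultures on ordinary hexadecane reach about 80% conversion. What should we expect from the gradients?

Day 200 has been established for only one treatment. It stands in for the customary rounds or the standard week, and heavy DNA is the signal that needs time to accumulate.

Expect the labelled bottles to be at risk of running one to two months late. This unexplained delay rests on few reports and cannot be predicted from the small kinetic isotope effect. It would leave weak heavy fractions, hide genuine degraders and put the communities at different growth stages. Extra time also needs a limit here, since cross-feeding spreads label to other organisms.

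1. Reserve incubator space for 400 days.
2. Subtract substrate-free methane, and divide by 12.25 moles per mole of hexadecane to obtain conversion.
3. Harvest each treatment at 80%, sampling more often as it approaches.
4. If monitoring is unavailable, provisionally harvest controls on days 180, 200 and 230, and labelled bottles on days 210, 280 and 340.
5. Measure conversion before extraction, and compare gradients from the closest matches.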